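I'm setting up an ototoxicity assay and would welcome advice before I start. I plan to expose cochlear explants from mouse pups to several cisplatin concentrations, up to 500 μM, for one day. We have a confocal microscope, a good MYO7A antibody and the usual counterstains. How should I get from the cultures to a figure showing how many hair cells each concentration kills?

An antibody image records how much of a protein each cell holds at fixation, which depends on continued production as well as on survival. After a day at 500 μM, hair cells can be intact yet nearly invisible by MYO7A, most likely because cisplatin suppresses translation. Requiring that marker would make a largely preserved epithelium look destroyed, so base your figure on anatomy.

1. Include untreated cultures and a dose around 100 μM, which should cause real death. Prepare duplicates that get a further 24 hours without cisplatin.
2. Stain everything for MYO7A and cleaved caspase-3, together with phalloidin and a DNA dye.
3. Acquire stacks spanning the stereocilia to the supporting cell nuclei at constant settings. Take an extra MYO7A scan at high gain to find dim cells.
4. Call a hair cell present whenever an intact nucleus lies under its bundle or cuticular plate. Do this regardless of MYO7A, as it is the decision that most affects your figure. Call an empty slot missing, and call a cell with a fragmented nucleus or caspase signal dying. At moderate doses fading can precede death, so brightness settles nothing.
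5. Check depth in orthogonal views, because high doses kill the supporting cells just below.
6. Express counts per 100 μm from the same cochlear region, and show MYO7A intensity in its own panel.
7. Compare anatomical and marker counts. They should match in controls, while a marker deficit after treatment reveals fading. In the high-dose duplicates, look for nearly restored staining, healthy nuclei and the same number of cells.

Expect loss to peak around 250 μM and be slight at 500 μM. That implies no clinical benefit, since supporting cells die and patients' plasma levels are far lower. The evidence is also thin, covering only the neonatal basal turn and one day of recovery, so verify other regions or later times yourself.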